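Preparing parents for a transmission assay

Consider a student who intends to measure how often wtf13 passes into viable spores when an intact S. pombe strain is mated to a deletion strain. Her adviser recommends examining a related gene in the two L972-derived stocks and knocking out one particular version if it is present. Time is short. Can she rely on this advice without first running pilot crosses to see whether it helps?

She can, because the remedy is established for this driver in this species. The related gene is wtf18, which encodes only an antidote. Its reference form leaves wtf13 drive intact, but certain stocks, despite their common descent, hold a spontaneous variant called wtf18-2 that shields any spore inheriting it. The driver's share of viable spores is close to nine tenths without the variant, roughly three quarters when the driver parent alone has it, and roughly half when both parents do. Deleting it, so that neither parent has it, brings the share back to nearly nine tenths.

What she cannot take on trust is the genotype of her own stocks, since a strain record will not reveal an unnoticed change. She should amplify the wtf13 locus and its closest antidote-only paralogs, including wtf18, from each parent, using primers in unique flanking DNA. She should then Sanger-sequence the genes in full and compare them with the reference and the driver. In wtf18-2, exon 6 matches the driver's.

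She should skip the pilot, sequence both parents, delete wtf18-2 from any carrier, and then cross.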